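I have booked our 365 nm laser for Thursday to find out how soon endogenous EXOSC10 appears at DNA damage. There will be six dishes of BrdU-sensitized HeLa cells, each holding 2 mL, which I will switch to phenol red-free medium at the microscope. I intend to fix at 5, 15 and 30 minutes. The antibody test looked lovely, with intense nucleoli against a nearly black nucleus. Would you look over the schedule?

The nearly black nucleoplasm in your antibody test is what catches my eye. With so much EXOSC10 in nucleoli, stripes will be faint beside them, and you could miss recruitment at every time point.

Add 2 µL of 40 µM actinomycin D to each time-course dish one hour before its turn at the laser. The resulting 40 nM suppresses ribosomal RNA synthesis and shifts the protein into the nucleoplasm. Stagger the additions so exposures match, and put the same concentration in your phenol red-free medium. Check the dilution carefully, as micromolar amounts also inhibit RNA polymerase II and impair recruitment.

Use your three spare dishes for laser alone, drug alone and neither. These reveal whether the protein moved, whether stripes became clearer and whether the drug itself raises γH2AX.

Score the share of γH2AX stripes positive for EXOSC10 in 20–30 cells per dish, and repeat on two more days. Keep the 30-minute sample, where stripes are expected. Report the timing as that of pretreated cells, since enlarging the free pool may alter kinetics.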